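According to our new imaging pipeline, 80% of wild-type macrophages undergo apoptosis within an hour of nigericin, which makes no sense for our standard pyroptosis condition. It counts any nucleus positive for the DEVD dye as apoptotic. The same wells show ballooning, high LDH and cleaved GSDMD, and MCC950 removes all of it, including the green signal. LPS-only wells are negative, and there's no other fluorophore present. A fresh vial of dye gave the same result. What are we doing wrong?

Your cells are almost certainly undergoing pyroptosis, and the mistake is the rule that DEVD-positive means apoptotic. Caspase-1 and caspase-8 activate caspase-7 and caspase-3 during pyroptosis, and caspase-1 can also cleave DEVD substrates itself. MCC950 removes the signal because all of this lies downstream of NLRP3. The dye is working, so I'd change the classifier.

- Add a far-red impermeant dye such as DRAQ7, and image with phase contrast every two to three minutes, starting before nigericin.
- Call cells pyroptotic when they balloon and take up DRAQ7 before or alongside the green signal.
- Call them apoptotic when they shrink, bleb and turn green while still excluding DRAQ7 for several frames. Keep that label if they lyse later.
- Leave cells that are already double positive when first seen as dead but unclassified, since an endpoint can't separate pyroptosis from secondary necrosis. Do the same when shape and timing disagree.

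Timing may not separate the two cleanly in every setup, so set thresholds using your nigericin wells and an apoptosis control, such as 1 µM staurosporine for four to six hours, then check about 100 cells by blinded manual scoring. If tracking is impractical, use several early time points and count only green, DRAQ7-negative, shrunken cells as apoptotic.

Your existing data are still usable. Relabel the 80% as DEVD-positive and rescore the transmitted-light images for ballooning, with LDH and cleaved GSDMD supporting pyroptosis.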